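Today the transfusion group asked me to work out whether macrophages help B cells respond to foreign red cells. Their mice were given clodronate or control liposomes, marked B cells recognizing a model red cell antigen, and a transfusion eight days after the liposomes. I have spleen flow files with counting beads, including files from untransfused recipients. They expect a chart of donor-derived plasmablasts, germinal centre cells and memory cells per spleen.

What would three shorter bars actually mean? They could reflect poor red cell priming, or simply spleens with far fewer B cells. Clodronate can cause that broad loss, and eight days need not repair it. With a quarter of the pool left, a normal response could look three quarters abolished.

Reports are mixed, and I cannot assume they extend to transfusion, so I'll count all B cells first, keeping CD19-dim plasmablasts in the gate. That comparison gets its own panel.

If there is a deficit, I'll lead with each transferred subset as a percentage of that mouse's B cells, using host B cells if the transferred population is large. I'll test the logged percentages, blocking by experiment.

Before trusting them, I want similar transferred-cell frequencies in the two untransfused groups. If their absolute numbers match instead, dividing would flatter the clodronate group, and counts win.

Finally, I'll examine the mix within the transferred cells. A subset that drops there and relative to the pool is my candidate for selective macrophage dependence.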